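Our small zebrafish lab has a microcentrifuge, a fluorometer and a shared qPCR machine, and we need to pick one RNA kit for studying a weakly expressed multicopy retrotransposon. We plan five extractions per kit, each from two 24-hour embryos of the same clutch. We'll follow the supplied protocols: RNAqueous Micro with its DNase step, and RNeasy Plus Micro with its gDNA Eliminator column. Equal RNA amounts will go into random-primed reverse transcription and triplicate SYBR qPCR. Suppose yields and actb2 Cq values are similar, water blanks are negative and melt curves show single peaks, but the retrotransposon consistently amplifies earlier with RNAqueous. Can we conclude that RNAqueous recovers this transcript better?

An earlier Cq means more amplifiable template reached the well, so the question is whether that template was RNA. Embryo variation is an unlikely explanation with one clutch and a consistent difference across five extractions. General inhibition of reverse transcription or PCR, for example by carried-over guanidine or DNase inactivation reagent, should also shift actb2, which you find unchanged.

The kits also differ in how they remove genomic DNA, one by digestion and the other by column binding, and neither method is complete. That matters greatly for this target. A multicopy element may have hundreds or thousands of copies per genome, and its genomic and cDNA amplicons will usually be identical. With weak expression, even a trace of DNA can rival or exceed the cDNA. DNase can also leave fragments long enough to support a short amplicon, while the column may let some sheared DNA through, so I wouldn't assume which kit is cleaner.

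Your controls would miss this. Water blanks test for contamination of the reagents, and DNA from the embryos would give the same single melt peak as cDNA. The actb2 transcript is so abundant relative to its gene that residual DNA would barely move its Cq, and that much DNA would hardly affect the measured yield. Better transcript recovery and poorer DNA removal therefore predict the same results, and the second would have you choosing the worse kit.

So no, you can't conclude that yet, because there is a serious risk that the earlier signal is residual DNA. Run a no-reverse-transcriptase control for each of the ten extracts, with matched RNA input and the retrotransposon primers. If those reactions are negative or at least five cycles later than their partners, DNA contributes roughly 3% or less, and a persisting advantage would support choosing RNAqueous. If they come up close to their partners, the comparison is not measuring transcript recovery.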